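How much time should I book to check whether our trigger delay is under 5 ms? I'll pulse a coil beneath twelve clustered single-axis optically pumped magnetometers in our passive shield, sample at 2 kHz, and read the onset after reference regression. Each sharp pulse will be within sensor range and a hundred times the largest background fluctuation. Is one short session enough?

Your processing leaves shared interference behind. When that rivals the signal, stronger cleaning can be worthwhile despite shrinking both. For faint brain responses on this array, homogeneous field correction can halve amplitudes yet improve signal-to-noise ratio, so I'd normally allow time to compare pipelines.

Your pulse, however, stands a hundredfold above the background. Correction might quieten the baseline further, but it only combines channels at each instant, and won't move an already unmistakable edge.

Book the one short session and use regression alone. Record a few dozen pulses, measure each onset from its trigger, and compare the delays with your 5 ms limit.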